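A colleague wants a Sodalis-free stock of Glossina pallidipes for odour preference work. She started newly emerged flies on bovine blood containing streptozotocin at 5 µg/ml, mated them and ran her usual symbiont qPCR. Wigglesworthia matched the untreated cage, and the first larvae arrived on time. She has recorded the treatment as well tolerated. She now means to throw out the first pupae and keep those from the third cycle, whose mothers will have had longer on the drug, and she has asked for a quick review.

The pupae marked for disposal may be the only ones these females produce. In G. morsitans morsitans, 2.5–20 µg/ml permits a first deposition, but the ovaries atrophy and later cycles fail. Wigglesworthia remains abundant throughout, so neither of her reassuring observations demonstrates lasting fertility.

She should keep and screen that first cohort. If deposition ceases, she should inspect the ovaries and remeasure Wigglesworthia to help separate drug injury from symbiont loss.

She should also start fresh cages. In G. m. morsitans, an uninterrupted 0.5 µg/ml gives Sodalis-free young without sacrificing fecundity. That knowledge is limited to one colony on horse blood, so she needs a pilot, perhaps at 0, 0.25, 0.5 and 1 µg/ml. She should dose every meal from emergence, mate females on day three or four, and count larvae per surviving female through at least cycle two. Offspring need Sodalis qPCR and microaerophilic culture, plus checks on their other symbionts. The lowest dose combining clearance with continued breeding should supply her stock.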